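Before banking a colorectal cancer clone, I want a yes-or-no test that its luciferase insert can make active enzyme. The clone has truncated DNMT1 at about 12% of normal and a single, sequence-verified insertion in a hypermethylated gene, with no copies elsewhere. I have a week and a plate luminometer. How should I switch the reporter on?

Light from a stray integration would be the standard concern, but you have only the intended copy.

Your sensitising mutation could do more than advertised, since one lesion often disrupts several functions. HIV integrase mutants chosen for lost RNA binding also lose a host partner, which muddles the explanation of their defects. Your DNMT1 probably recruits repressors poorly, and in such cells histone-directed drugs can induce about tenfold without demethylation, so light alone doesn't reveal a mechanism.

However, you are asking only whether the insert makes working luciferase. Light answers that by whichever route the gene wakes up.

Use the customary decitabine dose series for 72 hours, with vehicle and cell-free wells, then add substrate and read. If the signal is clearly above background, bank an untreated culture of the clone.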